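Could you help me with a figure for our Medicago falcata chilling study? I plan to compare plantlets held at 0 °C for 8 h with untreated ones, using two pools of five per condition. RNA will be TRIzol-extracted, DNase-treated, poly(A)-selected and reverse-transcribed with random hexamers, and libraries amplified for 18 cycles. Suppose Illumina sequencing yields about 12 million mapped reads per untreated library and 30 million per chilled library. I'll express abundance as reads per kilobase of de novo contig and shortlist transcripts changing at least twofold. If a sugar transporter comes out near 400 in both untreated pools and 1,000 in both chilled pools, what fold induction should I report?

The apparent induction is 1,000 divided by 400, or 2.5-fold. However, reads per kilobase corrects only for contig length, which is identical in both conditions and cancels from the ratio. It does not correct for sequencing depth. The chilled libraries have 30 million mapped reads against 12 million, also a factor of 2.5, so a transcript making up an unchanged share of the RNA would show exactly this increase.

Dividing by millions of mapped reads gives 400/12, or about 33.3 RPKM, for untreated plantlets and 1,000/30, also about 33.3 RPKM, for chilled ones. Agreement between pools offers no protection, because both pools in each condition share the same depth difference.

Eighteen PCR cycles could introduce duplicates and sequence bias, but bias for a given transcript should be largely shared between conditions. Strong induction of abundant cold-responsive transcripts could also depress the share of everything else. To conceal a true twofold induction, though, those transcripts would have to take over roughly half of the chilled library, which is unlikely and can be checked with composition-aware normalisation.

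The figure should show about 1.0-fold, or a log2 fold change of zero, meaning no detectable induction, and the transporter should not be shortlisted. The whole shortlist needs recalculating from raw counts with library-size normalisation, for example in DESeq2 or edgeR. Otherwise, unchanged transcripts will pass the twofold threshold, while transcripts truly halved will appear to rise 1.25-fold.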